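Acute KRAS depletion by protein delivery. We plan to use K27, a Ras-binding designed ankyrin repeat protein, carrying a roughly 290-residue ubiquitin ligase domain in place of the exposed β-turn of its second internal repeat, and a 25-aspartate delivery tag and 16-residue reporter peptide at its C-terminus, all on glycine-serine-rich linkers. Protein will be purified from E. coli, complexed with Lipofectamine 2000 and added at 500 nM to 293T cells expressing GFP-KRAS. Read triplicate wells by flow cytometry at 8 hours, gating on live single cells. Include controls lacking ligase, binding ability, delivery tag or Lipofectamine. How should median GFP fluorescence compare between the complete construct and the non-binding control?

I first need to picture where each addition sits relative to the surface that binds Ras. An ankyrin repeat protein is a stack of helix pairs joined by projecting β-turns. In a designed binder, those turns and the adjoining helix faces carry the selected residues that contact the target. The β-turn of the second internal repeat is therefore exposed because it lies in the middle of the binding face.

Replacing it removes likely contact residues and tethers roughly 30 kDa of ligase, more than the binder's own mass, where Ras needs to dock. It may also disrupt the packing between repeats. Could the flexible linkers rescue this? They might let both domains fold, so the protein could purify well and even retain ligase activity, but they cannot restore the deleted contacts. A modest affinity loss might be tolerable, but I expect a loss of orders of magnitude, and only a small fraction of the protein added at 500 nM will reach the cytosol.

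I also wonder whether the aspartate tail could interfere with binding. That worries me much less, because it and the reporter peptide hang from a flexible terminus, away from the binding face. The tail should still support complexation with Lipofectamine, so delivery could succeed while KRAS goes unrecognised.

I therefore expect median GFP fluorescence with the complete construct to be about the same as with the non-binding control, with little or no specific depletion at 8 hours. Both are effectively non-binders, and the planned controls would not explain the failure. I would keep K27 intact and move the ligase to a terminus, for example ligase, linker, K27, aspartate tag and reporter peptide, then confirm binding to GDP-loaded KRAS before treating cells.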